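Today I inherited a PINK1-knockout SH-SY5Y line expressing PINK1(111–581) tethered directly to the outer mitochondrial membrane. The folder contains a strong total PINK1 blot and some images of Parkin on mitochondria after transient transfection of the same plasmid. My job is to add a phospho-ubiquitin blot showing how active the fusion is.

I should be ready for blank lanes, even with CCCP. Abundance does not establish activity, and those images might reflect overexpression or feedback amplification. Better predictors are delivery through TOM and an intact helix from Ile111 that packs against the C-terminal extension. This fusion keeps the helix but bypasses TOM. I will run it beside wild type, kinase-inactive D384A and HSP60-presequence PINK1(111–581), using vehicle or 10 µM CCCP for three hours. Labs disagree about tethered PINK1, so I need that check. If phosphorylation appears, I will titrate expression and compare it with recruitment.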